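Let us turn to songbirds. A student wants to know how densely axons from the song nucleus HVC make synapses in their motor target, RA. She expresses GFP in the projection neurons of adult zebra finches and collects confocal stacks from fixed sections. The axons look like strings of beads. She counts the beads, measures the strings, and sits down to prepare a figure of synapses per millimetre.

What has she actually counted? Bulges. Some may hold only mitochondria, and size won't reliably tell her which. Meanwhile, synapses on the string go unseen.

Could she borrow a correction from mice? No, because even mouse estimates disagree, and we don't know whether that reflects pathways or methods. She should check her own axons by electron microscopy. Then she multiplies bead density by the fraction of beads with synapses and divides by the fraction of presynaptic sites her beads captured. Failing that, she plots beads per millimetre, with a labelled range showing what different assumptions about both fractions would imply.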